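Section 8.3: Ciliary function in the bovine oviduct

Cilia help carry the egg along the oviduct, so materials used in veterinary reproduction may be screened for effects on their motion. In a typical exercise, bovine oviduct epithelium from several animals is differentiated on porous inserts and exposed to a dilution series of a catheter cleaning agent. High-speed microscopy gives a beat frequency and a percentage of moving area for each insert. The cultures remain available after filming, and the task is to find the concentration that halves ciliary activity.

Both measurements arise from fluctuations in pixel brightness. The software counts fluctuating pixels to obtain active area and uses their rhythm to obtain frequency. Largely dead tissue can still give substantial values for both, possibly through moving debris or detached cells. Requiring a minimum active area therefore cannot validate frequency, and lethal doses may flatten or reverse the curve. Establish survival before fitting either measurement.

1. Test the inserts you film. Collect basolateral medium for lactate dehydrogenase (LDH), film, wash, measure transepithelial resistance, and run a resazurin assay. Fix representative inserts for histology.
2. Calculate viability as 100 × (sample − blank)/(vehicle − blank), with controls from the same animal and run.
3. Classify an insert as destroyed when low viability is supported by high LDH, barrier collapse or cell loss in sections. Begin with a 50% cutoff, check it against pilot histology, and then hold it fixed. Resistance or LDH alone is insufficient, since leaky tissue can recover. Mild stress can also raise resazurin signal, so interpret the assays together.
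4. Remove destroyed inserts from both fits, however convincing their videos look. Give them separate plot symbols and report them as cytotoxic at each concentration.
5. Retain low active areas from survivors, because these represent impairment. Fit frequency only where area exceeds the noise floor and you can see beating. Record other frequencies as not quantifiable.
6. If too few concentrations remain for a curve, give the highest without an effect and the lowest with one.
7. Plot both readouts against viability and watch the videos behind any rebound. Refit with 30% and 70% cutoffs and with no exclusions. Compare the effect concentration with those for resistance and LDH, as injured tissue may beat at a normal rate.

This rule rests on limited airway evidence and has no validated cutoff, so the histology check and refits are essential in oviduct cultures.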